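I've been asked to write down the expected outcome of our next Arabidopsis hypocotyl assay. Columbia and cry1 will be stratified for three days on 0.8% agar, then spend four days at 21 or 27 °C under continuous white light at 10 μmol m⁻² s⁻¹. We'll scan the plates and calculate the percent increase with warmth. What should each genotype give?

This means forecasting what the loss of one sensor does to the response to a different cue. When two pathways feed one output, the answer can depend on how strongly each is driven, and at what age. A result from one set of conditions needn't keep even its sign in another.

CRY1 senses blue light and inhibits PIF4, which promotes warm growth. At 40 or 100 on our schedule, removing it greatly enlarges the response. Borrowing that result for our dim cabinet would make me predict too much from cry1 and too little from Columbia, and I could mistake a sound experiment for a failed one.

I can't deduce the right answer from the pathway. It is a particular fact about each combination of intensity, schedule and day length. At 10 in continuous light, Columbia should gain roughly 150%, against only about 20% at 100, and cry1 should gain less than Columbia. The mutant also trails at 100 after four days of cool pre-growth, when wild type responds very strongly. Short days differ again, allowing a large wild-type response in bright light.

So I'll write that Columbia should more than double, with a smaller percent increase in cry1. The second prediction is tentative, because the reversal is unexplained and rests on one allele. I'll check both genotypes at 10, 40 and 100 under our lamps, with 30 seedlings per group and three biological replicates, recording absolute lengths in case a tall baseline is lowering the mutant's percentage.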